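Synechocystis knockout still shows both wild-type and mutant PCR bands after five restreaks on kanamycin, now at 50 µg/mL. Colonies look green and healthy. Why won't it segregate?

Most likely the gene is essential under your conditions. Synechocystis carries many chromosome copies, so cells can keep both alleles and stay resistant and healthy.

1. Rule out a misleading PCR. Run flanking primers and a pair inside the deleted region, with wild-type and water controls, and check that neither pair matches a paralog.

2. Restreak single colonies at 100, then 200 µg/mL kanamycin. A fading wild-type band means selection was too weak.

3. In parallel, make the gene less necessary, for example with dim light and 5 mM glucose for a photosynthesis gene, if your strain tolerates glucose.

If the ratio hasn't shifted after three rounds, supply an inducible copy at a neutral site. Segregation only with that copy is good evidence of essentiality and gives you a depletion strain.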